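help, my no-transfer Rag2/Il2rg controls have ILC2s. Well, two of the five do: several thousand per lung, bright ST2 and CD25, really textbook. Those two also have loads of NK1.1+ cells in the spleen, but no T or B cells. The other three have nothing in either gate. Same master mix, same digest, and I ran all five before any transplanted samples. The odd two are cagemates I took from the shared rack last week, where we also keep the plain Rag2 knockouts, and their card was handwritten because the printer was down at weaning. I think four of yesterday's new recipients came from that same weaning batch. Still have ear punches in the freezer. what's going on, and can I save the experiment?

Those two are almost certainly plain Rag2 knockouts, mislabelled at weaning. They lack T and B cells but keep NK cells and ILC2s. The experiment is probably salvageable.

- Genotype the punches for Il2rg and Rag2, covering all controls and recipients, alongside known standards. Il2rg is X-linked, so a breeding mix-up could also give heterozygous females with this phenotype.
- For a same-day answer, bleed the four suspect recipients. Plentiful NK cells this early indicate the wrong host, though irradiation makes a negative less reliable.
- Exclude wrong-genotype mice and replace them if needed. Congenic markers can identify donor cells, but resident ILC2s compete for the niche, so don't pool those hosts with the rest.

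Your three clean controls stand. Ask the colony manager to check that whole weaning batch.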